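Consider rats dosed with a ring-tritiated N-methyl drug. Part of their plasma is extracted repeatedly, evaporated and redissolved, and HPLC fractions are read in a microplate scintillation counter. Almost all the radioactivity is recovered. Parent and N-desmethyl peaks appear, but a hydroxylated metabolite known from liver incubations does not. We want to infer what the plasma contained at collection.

Run prompt LC-MS on untouched plasma, after one cold precipitation without evaporation, before interpreting the missing peak.

Let plasma contain amounts H of hydroxylated and D of desmethyl metabolite. If workup converts a fraction f of the first into the second, the counter sees (1 − f)H and D + fH. These total H + D for every f, so recovery cannot reveal conversion. Minimal handling reduces f. A hydroxylated peak found only in fresh plasma therefore circulates, and the desmethyl peak may represent both. Evidence on typical losses is sparse, so compare both preparations directly.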